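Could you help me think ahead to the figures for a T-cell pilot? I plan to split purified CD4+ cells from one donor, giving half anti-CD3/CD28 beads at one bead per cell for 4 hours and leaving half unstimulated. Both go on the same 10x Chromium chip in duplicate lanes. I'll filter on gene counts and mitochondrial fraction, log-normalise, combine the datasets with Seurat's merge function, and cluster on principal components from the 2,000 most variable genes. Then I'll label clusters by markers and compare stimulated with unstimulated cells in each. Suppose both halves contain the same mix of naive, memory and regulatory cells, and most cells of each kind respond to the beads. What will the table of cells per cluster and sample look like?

The table depends on which differences dominate the principal components. Resting naive, memory and regulatory CD4+ cells differ modestly, through a limited set of genes. Four hours of CD3/CD28 stimulation changes hundreds to thousands, strongly inducing CD69, IL2RA, NR4A1 and biosynthetic genes while lowering IL7R, KLF2 and SELL.

The main risk is therefore that clusters follow treatment. For shared subtype clusters to emerge, the activation response would need to be smaller than the subtype differences, whereas here it should be considerably larger. Seurat's merge only concatenates the datasets, and log-normalisation does not remove that response. Activation genes will feature heavily among the 2,000 variable genes, so a stimulated naive cell's nearest neighbours will be other stimulated cells.

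Lane effects could also separate samples, but with one donor and one chip they should be small, and the duplicate lanes will show this directly.

The table will be close to block diagonal. Some clusters will contain almost entirely unstimulated cells and others almost entirely stimulated cells, with duplicate lanes agreeing closely. A minority of nonresponders from the bead-treated half will fall into resting clusters. Subtypes will seem to vanish and appear despite identical composition, and comparisons within clusters will either lack cells or compare resting cells with nonresponders, understating the response. For the intended figures, align the conditions with Seurat integration or Harmony, verify the matched subtypes using markers relatively insensitive to activation, and compare expression using uncorrected counts. The merged plot remains useful for showing the activation effect.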